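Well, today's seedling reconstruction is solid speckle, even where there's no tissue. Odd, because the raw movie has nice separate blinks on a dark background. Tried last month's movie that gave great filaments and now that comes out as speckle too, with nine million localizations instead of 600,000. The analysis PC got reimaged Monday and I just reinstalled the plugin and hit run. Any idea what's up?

The reinstall almost certainly reset your detection threshold or camera settings, so the plugin is fitting noise. Last month's movie failing too puts the problem in the analysis, and your raw data should be fine.

Look for a protocol file or macro saved beside the old results and copy its settings. Otherwise, re-enter the camera offset, photoelectrons per count, EM gain and pixel size, then raise the threshold while previewing a few frames until only visible blinks are marked. In ThunderSTORM, try 1.5 to 2 times std(Wave.F1).

Rerun last month's movie, aiming for filaments and roughly 600,000 localizations, before processing today's. If the count stays high, check whether you previously filtered or merged localizations, or used another plugin version. Once it matches, save the settings as a macro off that PC.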